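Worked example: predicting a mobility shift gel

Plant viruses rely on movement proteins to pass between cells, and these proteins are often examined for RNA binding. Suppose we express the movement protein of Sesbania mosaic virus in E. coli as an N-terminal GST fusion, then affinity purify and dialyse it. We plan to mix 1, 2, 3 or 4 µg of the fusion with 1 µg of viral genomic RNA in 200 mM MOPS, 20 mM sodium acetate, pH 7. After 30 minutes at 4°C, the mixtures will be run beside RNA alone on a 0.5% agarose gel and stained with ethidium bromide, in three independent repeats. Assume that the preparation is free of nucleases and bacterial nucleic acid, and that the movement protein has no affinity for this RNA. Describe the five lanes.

Let's start with what could move the RNA. It will run more slowly only if something stays attached during electrophoresis, and we have assumed that the movement protein has no affinity for it. Could the GST tag bind instead? We have roughly tens of fusion molecules per RNA, up to a hundred or so, but GST is not an appreciable RNA binder, and a few micrograms should not trap RNA in such an open gel.

We should also remember that RNA extracted from this virus can carry the protein VPg at its 5′ end, which could offer a protein docking site. A shift by that route would need stable binding to the genomic RNA as supplied, however, and we take our no-affinity assumption to cover that. With nucleases and bacterial nucleic acid excluded, we also have no source of degradation smears or extra bands.

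So we draw five matching lanes. The RNA-alone lane shows the free genomic RNA band, and the lanes with 1, 2, 3 and 4 µg of fusion show it at the same position and about the same brightness. We see no progressive retardation or RNA held in the wells, and ethidium bromide does not reveal the protein. All three repeats should look alike.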